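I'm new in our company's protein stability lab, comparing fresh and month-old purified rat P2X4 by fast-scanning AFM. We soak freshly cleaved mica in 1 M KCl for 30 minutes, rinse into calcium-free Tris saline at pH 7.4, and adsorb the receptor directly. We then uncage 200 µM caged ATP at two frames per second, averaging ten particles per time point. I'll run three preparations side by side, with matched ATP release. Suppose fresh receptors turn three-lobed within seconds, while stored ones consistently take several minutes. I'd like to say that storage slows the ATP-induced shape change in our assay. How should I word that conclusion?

Seconds against minutes is a large gap, so I need to ask whether anything besides storage could produce it consistently. The surface comes to mind first, because a receptor held tightly to mica can be slow to rearrange. But potassium-exchanged mica in calcium-free saline should bind fairly gently, and the fresh receptors would show that this surface permits a fast change. Stored protein might interact with it differently, though that would still be an effect of storage in this assay, which is all I am claiming.

Uneven uncaging could mimic a slow response, but ATP release is matched. A blunt tip could hide the lobes, and prolonged scanning could deform particles. Neither is likely to sort itself by sample age across three preparations run side by side. Even if scanning contributed to the late appearance of lobes, the stored receptors would still have failed to change as promptly as the fresh ones.

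Two frames per second limits how precisely I can time the fresh response, but easily separates seconds from minutes. Averaging ten particles means I cannot tell whether every receptor slows or only a large share of them, so my sentence should describe when the three-lobed shape appears in the averages. My replication comes from the three preparations, and their agreement on so large a difference is persuasive. I would need other evidence to discuss channel opening or the chemistry of ageing, but my proposed claim depends on neither.

If the results come out this way, I can confidently write: "Storage for one month slowed the ATP-induced shape change of purified rat P2X4 in our AFM assay. With matched ATP release on KCl-treated mica, particle averages became three-lobed within seconds for fresh receptors and after several minutes for stored receptors, in all three preparations."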